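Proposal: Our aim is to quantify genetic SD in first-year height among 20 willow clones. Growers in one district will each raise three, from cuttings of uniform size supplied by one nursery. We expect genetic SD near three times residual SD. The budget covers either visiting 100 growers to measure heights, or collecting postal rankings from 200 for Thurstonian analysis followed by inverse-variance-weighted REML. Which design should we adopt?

Review: Unequal planting stock, the usual objection to first-year comparisons, is covered by the uniform cuttings from a single source. What separates these options is that one records magnitudes, while the other must deduce them from how often the expected order is overturned. When gaps dwarf the noise, it is hardly ever overturned. The most exceptional entries then have the vaguest estimates, and precision weights push them out of the calculation, leaving a deceptively tight group.

A measuring pole locates the tallest willow about as well as an average one. A postcard saying that it won again adds little, and the same goes for the shortest losing again. I therefore suspect that the postal design, despite offering 30 replicates per clone against 15, would understate the variation available for selection.

I recommend measuring. Under typical conditions rankings need only about 30% more replicates, which makes doubling look generous. But two-stage ranking analysis tends to underestimate a genetic SD of around twice residual SD or more, and the 30 replicates that generally do for smaller ratios may have to become more than 100. That would take about 670 growers or more. Since these thresholds come from simulated variety trials, confirm the choice by generating willow heights at ratios of two to four, analysing them under both designs, and comparing bias and failed fits. Unless the rankings recover the true SD across that range, spend the money on visits.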